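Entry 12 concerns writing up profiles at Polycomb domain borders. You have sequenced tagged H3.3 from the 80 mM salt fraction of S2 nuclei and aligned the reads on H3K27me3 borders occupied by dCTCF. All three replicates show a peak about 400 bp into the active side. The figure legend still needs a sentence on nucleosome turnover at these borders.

Report H3.3 enrichment, and do not say that it suggests faster turnover. Add that existing metabolic labeling points to locally lower turnover at dCTCF borders. The usual agreement between the signals holds at GAGA factor sites but reverses here, and matching replicates cannot reveal that.

To check your cells, align CATCH-IT labeling of new histones on the same borders. Compare the peak position with its flanks, allow for nucleosome depletion, and confirm that both signals rise at GAGA factor sites. Claim only an average direction, since the evidence comes from one cell line.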